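On a quick reading, I took the rapid rejection of HIV antibodies in macaque gene therapy to mean that partly mouse antibodies stood no chance. In fact, one can work for months. HIV antibodies are possibly a bad benchmark because they are so heavily mutated. A forecast can inherit the peculiarities of its source.

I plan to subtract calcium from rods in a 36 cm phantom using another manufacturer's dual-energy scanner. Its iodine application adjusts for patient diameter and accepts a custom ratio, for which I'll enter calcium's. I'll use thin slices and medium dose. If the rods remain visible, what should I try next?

The diameter adjustment could be my bad benchmark, treating calcium as iodine just as I treated every antibody as an HIV antibody. It could leave mineral behind, or remove too much, and I would blame the scanner.

For this software that's only a suspicion. In LiverVNC at abdomen size, sequential 80/140 kV scans retain calcium and read roughly a fifth low, while split-filter scans can saturate either way. Ratios rise with size in the first technique and fall in the second, so I can't borrow a direction either.

I'll fit low-energy against high-energy HU for several concentrations at 20 and 36 cm. Then I'll reprocess with the 36 cm slope and the adjustment disabled, if that's possible. If I'm right, the rods should match a calcium-free blank.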